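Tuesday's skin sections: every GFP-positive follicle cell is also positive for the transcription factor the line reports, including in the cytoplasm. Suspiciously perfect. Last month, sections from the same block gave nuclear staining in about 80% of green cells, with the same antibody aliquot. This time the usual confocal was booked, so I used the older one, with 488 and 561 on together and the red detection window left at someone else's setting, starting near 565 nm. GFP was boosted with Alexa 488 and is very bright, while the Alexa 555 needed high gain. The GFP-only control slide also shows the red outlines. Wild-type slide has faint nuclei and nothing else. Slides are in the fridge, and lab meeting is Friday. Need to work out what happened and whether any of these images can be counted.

This is almost certainly Alexa 488 bleeding into the red channel. Its emission tail extends past 565 nm, and simultaneous excitation with high red gain would copy every green cell, cytoplasm included. The red outlines on the GFP-only slide show that the signal doesn't need the transcription factor antibody.

I can't count double positives from Tuesday's images, and subtraction won't reliably rescue such a weak signal. They are still usable for GFP counts, and the slides should be fine.

I'll reimage before Friday on either confocal, scanning sequentially with 488 off during the red scan and windows of about 500 to 540 nm and 575 to 620 nm. First I'll put up the GFP-only slide at Tuesday's settings and switch off 488, which should make the red outlines vanish. Then I'll set red gain on a stained section, check that the control stays dark, and save those settings for every slide. The faint wild-type nuclei are probably endogenous protein, assuming that slide got the antibody.

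If the outlines persist with 561 alone, and the control received the red secondary, I'll suspect cross-reaction with the anti-GFP and restain with a cross-adsorbed secondary. Alexa 647 would also give better separation.

For lab meeting, I'll show the new nuclear counts if they're ready, and otherwise last month's 80%.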